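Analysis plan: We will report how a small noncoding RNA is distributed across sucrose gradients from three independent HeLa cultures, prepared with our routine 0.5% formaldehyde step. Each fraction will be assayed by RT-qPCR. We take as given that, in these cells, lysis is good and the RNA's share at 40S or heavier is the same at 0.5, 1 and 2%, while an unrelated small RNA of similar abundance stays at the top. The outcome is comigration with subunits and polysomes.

The routine dose will be used. Mild fixation can understate comigration when an RNA keeps moving into ribosomal fractions as formaldehyde rises toward 2%. Retention of this RNA is already at its plateau at 0.5%, so a higher dose would broaden the absorbance peaks for no gain. For each culture, we will divide the amount in each fraction by the total across the gradient and align those shares with the absorbance trace. We will then sum the fractions at 40S or heavier and report the mean and range as the share comigrating with ribosomes.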